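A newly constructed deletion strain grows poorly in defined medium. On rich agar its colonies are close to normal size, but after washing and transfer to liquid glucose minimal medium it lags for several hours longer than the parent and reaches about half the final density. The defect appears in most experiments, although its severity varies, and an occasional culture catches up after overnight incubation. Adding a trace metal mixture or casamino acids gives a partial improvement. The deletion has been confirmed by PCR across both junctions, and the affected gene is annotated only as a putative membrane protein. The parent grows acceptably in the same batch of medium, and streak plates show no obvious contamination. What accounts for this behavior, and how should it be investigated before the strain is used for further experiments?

The likeliest explanation is poor uptake of a metal, probably iron. Variable carryover and trace contamination would explain the inconsistency, and casamino acids both supply metals and reduce demand for metalloenzymes. A leaky amino acid requirement or an envelope defect aggravated by washing comes next.

Using three independent colonies, wash gently in warm medium and inoculate at OD 0.02. Compare 10 µM fresh FeSO4, 1 µM zinc or manganese, 0.2% casamino acids, and iron plus casamino acids. If amino acids help most, test them in pools. If unwashed cells diluted from minimal medium lose the lag, suspect transfer stress.

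Restreak and retest a culture that catches up, because heritable recovery indicates a suppressor. Before using the strain, complement it, as junction PCR cannot exclude polarity or secondary mutations. If that fails, check downstream expression and sequence the genome.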